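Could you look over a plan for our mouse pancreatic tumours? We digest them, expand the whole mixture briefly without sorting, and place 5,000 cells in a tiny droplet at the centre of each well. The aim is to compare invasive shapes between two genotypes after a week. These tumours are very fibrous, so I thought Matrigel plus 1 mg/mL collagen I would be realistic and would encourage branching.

Unsorted pancreatic cultures usually bring fibroblasts along, and their traction on added collagen may wreck the gel around day five, before your endpoint. Switch to Matrigel alone at 4 mg/mL. To get branching, harvest medium from nearly confluent tumour fibroblasts, filter it, and blend it 1:1 with fully supplemented Endothelial Cell Growth Medium 2. Give both genotypes the same batch. Support for this comes from only a few head and neck cultures, so confirm in a week-long pilot that each genotype leaves its gel intact and that invasion occurs.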